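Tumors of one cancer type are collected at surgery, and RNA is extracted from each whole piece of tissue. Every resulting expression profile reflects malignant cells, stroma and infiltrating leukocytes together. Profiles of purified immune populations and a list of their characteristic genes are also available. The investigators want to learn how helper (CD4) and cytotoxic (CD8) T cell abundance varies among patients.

Because RNA contributions add, the natural estimate minimizes L = Σ_g (Y_g − Σ_c f_c X_gc)² over abundances f_c ≥ 0, given tumor values Y and references X. Differentiating gives

∂L/∂f_c = −2 Σ_g X_gc R_g,

where R_g is gene g's residual. A gene's pull thus depends on both its reference level and its misfit. Dropping each reference's top 1% of signature genes limits the first factor, but overexpression in tumors leaves the second unbounded.

Meanwhile, shared T cell genes roughly fix f_CD4 + f_CD8. When an extreme gene raises one term, the other must fall.

Both test and remedy follow. Suspect an artifact when the subsets correlate across tumors at r ≤ -0.3. Identify every tumor's most expressed signature gene, exclude their union from Y and X throughout, and solve again. Iterate until r > -0.3 before interpreting anything. Combine the subsets if that proves unreachable with discriminating markers intact.

The algebra does not supply the threshold, which is heuristic, or guarantee better accuracy. Disclose the exclusions and both correlations, and check against subset staining.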